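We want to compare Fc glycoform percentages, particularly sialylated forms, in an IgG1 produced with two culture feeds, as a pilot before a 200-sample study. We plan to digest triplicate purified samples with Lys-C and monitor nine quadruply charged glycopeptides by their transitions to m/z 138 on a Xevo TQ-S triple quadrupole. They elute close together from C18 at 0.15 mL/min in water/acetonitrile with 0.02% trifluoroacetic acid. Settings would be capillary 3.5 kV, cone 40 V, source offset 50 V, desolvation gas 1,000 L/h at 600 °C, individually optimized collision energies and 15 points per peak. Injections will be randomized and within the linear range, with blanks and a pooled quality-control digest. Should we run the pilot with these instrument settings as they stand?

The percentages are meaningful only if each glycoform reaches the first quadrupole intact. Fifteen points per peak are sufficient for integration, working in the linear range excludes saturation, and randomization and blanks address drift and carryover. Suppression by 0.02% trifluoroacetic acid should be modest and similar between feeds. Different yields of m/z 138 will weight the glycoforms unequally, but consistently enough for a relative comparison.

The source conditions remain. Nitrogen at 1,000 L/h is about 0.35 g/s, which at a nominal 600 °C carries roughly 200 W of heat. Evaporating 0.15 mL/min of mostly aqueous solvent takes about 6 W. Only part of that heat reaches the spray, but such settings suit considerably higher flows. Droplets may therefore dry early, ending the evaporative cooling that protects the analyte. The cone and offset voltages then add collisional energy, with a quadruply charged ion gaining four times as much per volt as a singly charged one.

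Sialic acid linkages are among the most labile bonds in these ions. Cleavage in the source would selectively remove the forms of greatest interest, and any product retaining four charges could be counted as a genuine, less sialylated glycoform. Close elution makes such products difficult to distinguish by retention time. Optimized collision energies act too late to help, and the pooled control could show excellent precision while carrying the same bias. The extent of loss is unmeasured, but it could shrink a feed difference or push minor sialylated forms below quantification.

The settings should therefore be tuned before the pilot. The heat estimate indicates what that tuning must include. Heat supplied is proportional to gas flow multiplied by temperature rise, so even at 300 °C, 1,000 L/h would carry about 100 W. Flow therefore needs testing along with temperature, as does the capillary voltage that produces the droplets.

An energy balance cannot rank these against collisions after the cone. That ranking comes only from measurements on this type of source, where fragmentation of the Fc glycopeptide tends to follow desolvation temperature and gas flow, responds more weakly to capillary voltage, and changes little with cone or offset. Its basis is a single instrument model and peptide, so the effect should be measured locally.

Begin at 3 kV, 400 L/h and 350 to 450 °C, retaining the 40 V cone and 50 V offset, and vary the first three jointly using the pooled digest. With the native smaller glycoform chromatographically resolved, record the sialylated parent area P and the coincident desialylated area D, and calculate D/(D + P). The pilot should use the region where this value is lowest and the weakest glycoforms still integrate reliably.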